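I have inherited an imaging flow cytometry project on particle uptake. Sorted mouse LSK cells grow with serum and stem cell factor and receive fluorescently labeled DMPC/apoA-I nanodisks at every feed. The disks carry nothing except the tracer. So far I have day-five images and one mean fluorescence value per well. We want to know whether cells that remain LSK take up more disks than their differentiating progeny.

I cannot assume that my probe leaves the culture unchanged. Cargo-free disks can increase total cells and absolute LSK numbers, and extra divisions could dilute the label and alter the population I am averaging. A dim cell may just have divided more.

I might have guessed that HDL would slow division, but that idea rests mostly on mutant or fat-fed animals and LDL-stimulated cells. Staining for β-catenin would not settle it either, since disks can expand cells without detectably stabilizing it.

So I will add a time point a few hours after dosing and report fluorescence per cell within each gate. I will also grow buffer wells and unlabeled-disk wells, matching detergent and feeds throughout and using the probe's lipid composition and disk dose. Multiplying viable count by the LSK fraction of viable cells gives LSK number. For both counts, I will divide disks by buffer within each independent experiment.

This growth effect has thin support, so those ratios are my check. If we later add cargo, its contribution will be loaded divided by empty.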